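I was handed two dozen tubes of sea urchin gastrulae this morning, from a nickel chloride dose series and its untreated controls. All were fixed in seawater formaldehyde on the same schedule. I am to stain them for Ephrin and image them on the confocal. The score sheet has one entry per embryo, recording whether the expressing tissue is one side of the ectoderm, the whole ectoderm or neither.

Does the fixative matter here? It would if I were locating Ephrin within cells or measuring its reach into the blastocoel. Seawater formaldehyde loses cytonemes, the slender basal extensions that bear most of the signal. For those questions I would start over with live embryos and give them 20 minutes in formaldehyde buffered with PIPES, EGTA and magnesium.

But the sheet asks only which tissue expresses the ligand. The right tissue still stains after routine fixation, so the missing extensions do not affect what I am recording. These tubes will do.

I will wash in PBS, block and stain everything together, including a sample without primary antibody. I will look at the untreated embryos first, expecting positive dorsal and negative ventral ectoderm, and use them to choose the microscope settings. Then I will collect stacks through whole embryos so that orientation cannot hide a positive region, and score them with the doses concealed. My report will give the proportion in each category at each dose.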